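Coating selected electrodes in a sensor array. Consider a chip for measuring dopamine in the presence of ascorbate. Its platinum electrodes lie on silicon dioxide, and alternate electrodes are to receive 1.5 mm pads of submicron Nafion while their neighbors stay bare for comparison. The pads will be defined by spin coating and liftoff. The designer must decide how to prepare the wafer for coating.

The material being lifted off here is cast from a liquid. For evaporated metal, 1–2 µm of resist is appropriate, and a submicron polymer might seem to need no more. Nafion, however, patterns and lifts off more readily with about 15–20 µm. This is workshop knowledge that still lacks systematic confirmation.

Define the openings in AZ 4620 of that thickness. As a starting recipe, spin 0.83% Nafion, diluted with 2-propanol, at 750–1000 rpm for 3–10 seconds, and cure at 120 °C for 20 minutes. The film will be about 60–420 nm thick. Verify that the resist is intact before stripping. Afterward, check pad thickness and look for complete pads with clean gaps.

Cost governs whether a comparison comes first. If thick resist demands substantial development or compromises necessary resolution, coat test pieces bearing about 2, 7 and 15–20 µm, count torn, missing or bridged pads, and take a thinner layer if it performs equally. Otherwise, use 15–20 µm for an array of this scale.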